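Electroporating DNA from a mouse's brain ventricle is meant to label adult stem cells. Yet almost none of those that grow into spheres in culture get labelled, probably because the DNA mostly enters the ventricle's lining.

Antibodies are used to remove neutrophils, immune cells suspected of oxidising implanted gels. Breakdown barely slows, although disabling oxidant production stops it, possibly because a few leftover neutrophils suffice. Both tools are easily credited with reaching cells that they miss.

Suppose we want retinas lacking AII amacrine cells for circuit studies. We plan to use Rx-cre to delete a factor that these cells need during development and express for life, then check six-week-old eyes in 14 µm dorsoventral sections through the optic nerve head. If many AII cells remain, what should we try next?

This plan also trusts a tool's reach, and whatever is missed carries on normally. Like electroporation, Cre can favour one location, and undeleted progenitors, like leftover neutrophils, remain functional. They would supply AII cells and make a usable line look worthless.

Rx-cre deletion can be complete nasally and patchy elsewhere, so dorsoventral sections bypass the best tissue. That pattern is thinly documented, so confirm it before changing lines.

1. Mark orientation before enucleation, and record left or right.
2. Map the target protein in oriented wholemounts.
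3. If the nasal bias holds, cut nasotemporally and report nasal counts separately, against position-matched controls.
4. Co-stain remaining AII cells for the target. Positive cells escaped deletion, whereas negative ones persist without it.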